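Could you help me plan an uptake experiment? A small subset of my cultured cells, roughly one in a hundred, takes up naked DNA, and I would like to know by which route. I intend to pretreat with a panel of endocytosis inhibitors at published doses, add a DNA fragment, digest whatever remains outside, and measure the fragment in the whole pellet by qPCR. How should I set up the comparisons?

In a whole-pellet measurement, a drug can block uptake only in the rare competent cells, but it can let DNA into any cell whose membrane it damages. Surface digestion does not reliably remove that DNA, so the signal can rise five- to thirtyfold.

The treated-to-control ratio is roughly r + kd/f, where r is the proportion of genuine uptake remaining, f the competent fraction, d the newly leaky fraction, and k the DNA per leaky cell relative to a competent one. At your frequency, with k = 1, just 1% leakage conceals complete inhibition.

Measure f with fluorescent DNA after protease stripping, confirming entry by confocal microscopy. Then titrate each drug in your own cells, since damage varies between cell types. Estimate d with an impermeant dye during DNA exposure and k from probe brightness. This safeguard is reasoned but untested, so inspect the cells too.

At doses where kd/f is well below the decrease you seek, digest with DNase, then proteinase K, and run qPCR against a genomic reference. Assign a route only when independent inhibitors reproducibly lower internalized DNA.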